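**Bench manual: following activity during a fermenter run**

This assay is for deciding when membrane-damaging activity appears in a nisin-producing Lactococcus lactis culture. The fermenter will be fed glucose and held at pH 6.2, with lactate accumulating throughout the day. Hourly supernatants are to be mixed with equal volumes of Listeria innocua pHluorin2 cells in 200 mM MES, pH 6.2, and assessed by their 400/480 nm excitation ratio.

1. **Clear each sample promptly and use it as it is.** Lactate-rich supernatants can dim pHluorin2 and obliterate its peaks, despite the MES, when they are acidic, at about pH 4–4.5. Those need neutralizing, a trough check at 440 nm and a repeat if they fail. Ours leave the vessel at pH 6.2. The problem requires low pH, so the accumulating lactate is no reason to add NaOH.
2. **Mix supernatant and sensor cells 1:1.** Constant proportions make the sampling times comparable.
3. **Include medium at pH 6.2 and permeabilized cells as controls.** They show where undamaged and fully damaged cells read.
4. **Incubate for 30 minutes.** Equal exposure keeps timing differences out of the comparison.
5. **Excite at 400 and 480 nm, read at 520 nm, and divide the first signal by the second.** Damaged membranes let cytoplasmic pH fall toward that of the buffer, lowering this ratio.
6. **Plot the plain ratio against culture age.** Report the first sustained drop below the medium control as the onset of detectable activity.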